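Dear student,

Living material responds to what we do to it, often before we begin measuring, and we easily mistake the response for its nature.

Physiologists meet this when cutting chick retina for recording. A corner on the piece tends to launch a wave of depolarisation, probably through slight injury, which can suppress light responses throughout. Good tissue then looks feeble, so they round the outline. An ordinary step does its harm through the tissue's own reaction.

That brings me to your project.

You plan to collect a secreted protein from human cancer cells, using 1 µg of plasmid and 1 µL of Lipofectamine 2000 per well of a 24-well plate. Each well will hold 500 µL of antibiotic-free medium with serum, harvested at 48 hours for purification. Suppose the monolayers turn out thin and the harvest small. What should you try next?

You too will disturb cells and then ask them to perform, so their reaction may set your yield. The complexes correspond to the cut, and the missing protein to the lost light response. You might blame the promoter and spend weeks recloning when you are really short of producing cells.

The mechanisms differ, and so does the cure. A corner can be trimmed away, whereas you need your complexes, so block the reaction itself. Much of the death after lipofection can be caspase-dependent apoptosis, and inhibiting it can increase both survival and the share of cells expressing.

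Add 1 µL of 50 mM Q-VD-OPh, a pan-caspase inhibitor, to each well 20 minutes before the complexes. Keep that 100 µM dose present until harvest. Compare triplicates against 0.2% DMSO alone, measuring protein recovered and counting live cells with the floating ones included.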